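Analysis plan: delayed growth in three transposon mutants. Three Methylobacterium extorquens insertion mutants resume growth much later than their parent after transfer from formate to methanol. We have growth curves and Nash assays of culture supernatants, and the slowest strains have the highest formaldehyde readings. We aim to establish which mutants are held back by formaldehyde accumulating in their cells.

Supernatant readings will not classify the mutants, even though they track lag, because leaky cells can release severalfold more formaldehyde while remaining normal inside. We will inoculate all strains near OD600 0.2 and pellet 5 mL every two hours, plating for viability alongside. Drained pellets will be resuspended, bead-beaten and assayed with Purpald. Internal concentration equals lysate concentration × resuspension volume ÷ total cell volume. Levels above the parent's with falling viability will support toxicity, without proving it. Normal levels and stable viability, with high external formaldehyde and formate, will suggest carbon loss.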